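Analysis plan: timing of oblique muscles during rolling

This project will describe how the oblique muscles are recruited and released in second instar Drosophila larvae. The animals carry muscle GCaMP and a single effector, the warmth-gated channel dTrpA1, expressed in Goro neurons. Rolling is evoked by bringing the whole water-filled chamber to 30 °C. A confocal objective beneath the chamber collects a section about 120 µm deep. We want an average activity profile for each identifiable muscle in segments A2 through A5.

We will collect rolls as they occur and use the standard analysis. Sampling needs special planning when light through the objective activates nociceptors, because larvae roll toward that input and mostly present contracting muscles to the lens. Here, mild warmth throughout the chamber drives command neurons downstream of the nociceptors. The objective supplies no nociceptive trigger, so we need neither a different stimulus nor an extra allowance of rolls to offset one.

1. We will acquire about 60 frames per second, which resolves a rotation lasting one to two seconds.

2. Each roll will receive a direction label and a separate label for whether the visible muscles are entering or leaving the bend. We will report all counts before exclusions, without presuming a particular ratio. Because the section covers only about half the body, contracting and relaxing views will form separate averages.

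3. A muscle will qualify as active when brightening accompanies shortening. For several easily recognized muscles, we will track ΔF/F = (F − F0)/F0, with F0 as baseline fluorescence, and verify that it increases on approach to the bend.

4. Time will be converted to phase = (t − t0)/T. We define t0 as the moment the ventral midline of A4 is centered, and T as the interval until its next centering.

5. Onsets will come from contracting views, and release will be described from relaxing views. Traces will be marked as missing where muscles blur together inside the bend. Muscles without a signal will be listed as undetected in the view concerned.

6. As a quality check, matching muscles in neighboring segments should activate nearly simultaneously. Activity should pass from ventral to dorsal along one flank and from dorsal to ventral along the other, with clockwise and counterclockwise rolls forming mirror images.

Once these checks pass, we will present the profiles with the numbers of rolls and animals behind each.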